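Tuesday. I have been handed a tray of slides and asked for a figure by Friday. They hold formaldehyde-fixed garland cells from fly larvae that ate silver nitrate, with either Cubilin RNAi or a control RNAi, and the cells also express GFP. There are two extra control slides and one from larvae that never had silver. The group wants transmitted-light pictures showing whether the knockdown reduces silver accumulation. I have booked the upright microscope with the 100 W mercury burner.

My first instinct is to keep anything containing silver away from UV. But what I need is contrast, and these deposits may be only pale yellow on a white field. If I overlook them in the controls, I will understate the knockdown's effect. A short burst of UV browns them for good, probably through formation of metallic silver, so I should use it as I would a photographic developer.

That makes equal treatment my main concern. If I browse the controls in the DAPI channel and barely glance at the knockdown, I could create a difference myself. All searching will be in brightfield.

I will let the burner warm up, put in the 40x/0.75, and leave the attenuator and fluorescence field diaphragm untouched thereafter. Ten seconds through the DAPI cube is my starting point, but nobody has established that as the best time. On an extra control I will take a picture before any UV, then at running totals of 5, 10, 20 and 40 seconds, and use the earliest time after which nothing gets darker. That browned slide will also serve for choosing camera settings, which then stay fixed.

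At each cluster I will focus in brightfield, take the GFP picture at a standard exposure before UV can bleach it, switch to the DAPI cube, and open the shutter against a timer. Then I will close it, go back to transmitted light and collect planes through the cells for focus stacking. I must keep illuminated patches from overlapping, and I must not skip knockdown clusters that seem blank.

The silver-free slide gets the same routine. Brown granules there would mean I cannot attribute the signal to silver.

In the legend I will state the exposure and describe granules as present or scarce, because I cannot assume that twice as dark means twice the silver. Empty cells could have a problem with uptake or with transport to lysosomes, so I will suggest a brief fluorescent dextran pulse next.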